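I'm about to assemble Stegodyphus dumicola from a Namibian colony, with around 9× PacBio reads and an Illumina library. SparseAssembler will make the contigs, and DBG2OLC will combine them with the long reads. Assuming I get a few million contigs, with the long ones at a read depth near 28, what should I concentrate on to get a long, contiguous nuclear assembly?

Filter the contigs by both depth and length before DBG2OLC sees them. It uses them as anchors to work out which long reads overlap, and for S. dumicola at your coverage, the complete set gives a shorter assembly in more pieces.

Keep contigs longer than 300 bp, and confirm your depth peak on a plot of depth against length. For a peak of 28, begin with limits of 14 and 42, which are 0.5 and 1.5 times the peak. Expect to discard most contigs and something like two fifths of their bases. The assembly grows nonetheless, though it remains unclear how much of the gain comes simply from losing the tiny contigs.

Start DBG2OLC with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, adding `LD 0` to rebuild the compressed reads. Even with filtering, this spider's assembly falls roughly 40% short of the estimated genome size while recovering about nine tenths of conserved genes.

Apply both filters to the anchors, then polish with your entire quality-passed Illumina read set.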